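A hasty reader takes matching near-infrared results at two detector distances as proof that muscle oxygenation is being measured cleanly. But both sample overlying fat, which probably makes both understate the change during exercise. Repeating measurements that share a bias increases confidence without removing the error.

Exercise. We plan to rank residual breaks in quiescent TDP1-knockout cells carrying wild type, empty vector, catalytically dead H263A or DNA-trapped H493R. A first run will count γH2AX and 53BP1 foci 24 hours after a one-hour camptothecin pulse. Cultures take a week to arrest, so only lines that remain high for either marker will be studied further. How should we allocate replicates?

Solution. The selection relies on two readings with a common dependency. The markers correspond to the detector distances, and their shared signaling pathway to the fat. Both can fade in H263A even when it retains more breaks than H493R, possibly because signaling falters. The evidence comes from one cell background, but the plan risks dropping the worse mutant, and extra coverslips would not save it.

Allocate at least three independent experiments to every line, especially those that seem repaired, and include neutral comets in each. Arrest enough cultures for untreated, washout and 24-hour samples with matched vehicle controls, scoring foci at the same dose and times. Drop no line until all are ranked by treated minus control tail moment at 24 hours.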